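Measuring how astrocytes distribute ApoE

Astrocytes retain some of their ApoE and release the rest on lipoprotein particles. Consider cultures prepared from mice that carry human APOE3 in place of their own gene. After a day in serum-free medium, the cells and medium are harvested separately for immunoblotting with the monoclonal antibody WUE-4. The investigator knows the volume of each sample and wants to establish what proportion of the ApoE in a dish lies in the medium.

A proportion is meaningful only if the protein is detected equally well in both compartments. Sialylation weakens the WUE-4 signal, and released ApoE can be far more sialylated than the cellular pool. Direct densitometry then understates the medium's share. Boiling in SDS and calibrating against recombinant protein leave this error intact. The remedy is to strip off the sialic acids with neuraminidase before electrophoresis.

**Preparation.** Lyse the cells in an enzyme-compatible buffer containing 1% Triton X-100 and protease inhibitors, avoiding SDS. Dilute medium may be concentrated on a 10 kDa filter, provided recovery is measured.

**Digestion.** Take two matching aliquots of each medium and each lysate. Incubate one with broad-specificity neuraminidase, initially for 60 minutes at 37°C. Incubate the second, the mock, with buffer alone.

**Blotting.** Add sample buffer and load both aliquots on one gel, along with a lane containing only enzyme. Establish linearity afresh, since desialylation may push a band into saturation. A finished digest shows the upper bands condensed into a lower one and gains nothing from more enzyme or time.

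**Calculation.** Add up all ApoE bands per lane. The digested signal divided by the mock signal is that sample's gain. Scale the digested signals to the entire dish to obtain M for medium and C for cells, and then calculate:

Proportion in medium = M / (M + C)

Suppose, for the sake of arithmetic, that the mock totals are equal, but digestion triples the medium signal and leaves the lysate unchanged. An apparent one half becomes three quarters.

**Interpretation.** Knowledge of this effect rests on limited work in liver cells, so its size must be measured in each astrocyte preparation. Other antibodies may be unaffected and need their own paired digests. Important findings deserve an independent assay, such as mass spectrometry of unglycosylated peptides. Even the corrected proportion describes net accumulation, because cells also recapture and degrade ApoE.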